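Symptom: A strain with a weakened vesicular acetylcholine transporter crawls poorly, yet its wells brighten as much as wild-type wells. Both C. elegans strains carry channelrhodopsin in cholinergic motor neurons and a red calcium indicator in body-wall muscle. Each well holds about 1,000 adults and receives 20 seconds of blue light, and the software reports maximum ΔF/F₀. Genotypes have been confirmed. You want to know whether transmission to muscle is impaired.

Remedy: Extend the illumination to about 120 seconds and score the decline. Severe loading defects can leave the peak intact, probably because muscle becomes more excitable, but sustained stimulation exposes earlier fatigue. Subtract the blue-light offset, then divide each trace by its own peak: N(t) = ΔF(t)/ΔF(peak). Average N(t) over a late window across at least three independent replicates. A fatiguing mutant scores below wild type. This index is unvalidated, so try 90–120 seconds on pilot controls, fix the window that separates them best, and confirm it on fresh controls.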